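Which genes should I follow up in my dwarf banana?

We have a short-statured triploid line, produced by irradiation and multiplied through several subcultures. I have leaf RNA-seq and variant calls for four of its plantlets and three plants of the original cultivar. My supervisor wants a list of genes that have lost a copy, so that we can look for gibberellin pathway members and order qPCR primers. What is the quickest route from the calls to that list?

Most people would start by intersecting the four call sets and annotating whatever survives. That could remove your best candidates. Subculturing distributes mutated cell lineages unevenly, so a deletion carried by most of your stock may be missing or diluted in one sequenced plantlet. Merging reads is no safer, because intact plants supply the missing allele. Build the list this way.

1. Take sites heterozygous in all three parental plants, starting with depth above 10 and more than five reads per allele.

2. Compare each plantlet with that baseline separately. This step matters most. Plot allele losses at adequately covered sites, and inspect both broad windows and runs of a few genes. Judge noise by comparing the parental plants, since differences among your dwarfs may be real.

3. Restore sites dropped by SNP-cluster filters. A one-copy deletion should leave fewer heterozygous sites, with fractions near 1/2.

4. Accept incomplete loss. If a proportion f of cells carries the deletion, an allele unique to that copy should sit near (1−f)/(3−f), though RNA follows this only roughly. Label regions as shared or sample-specific, and annotate both.

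5. Sequence a couple of sites per region from genomic DNA to rule out allele-specific expression. Include dozens of plantlets, several organs per plant and parental controls, because a leaf may retain an allele that the roots have lost. Check copy number by digital PCR.

6. Rank the confirmed regions by their prevalence in that survey, then look for your pathway genes. Detection in one of four libraries says little about prevalence.

Save the four-way intersection for point markers, which should also be absent from related cultivars and validated in independent plants. Your gene list will have approximate boundaries and will miss unexpressed or homozygous regions. Showing that any deletion causes dwarfing will take separate experiments.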